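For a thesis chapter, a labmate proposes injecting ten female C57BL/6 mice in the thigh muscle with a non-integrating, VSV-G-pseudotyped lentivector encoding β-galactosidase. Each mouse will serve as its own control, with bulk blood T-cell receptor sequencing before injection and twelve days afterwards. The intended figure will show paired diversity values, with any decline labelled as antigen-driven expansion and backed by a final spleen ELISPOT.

The figure will show a steep decline, but it cannot support that label. Empty vector lowers blood diversity by about a factor of ten in these mice, just as the vaccine does, and pairing samples within a mouse does nothing to remove this. ELISPOT can establish that β-galactosidase-reactive cells exist, but it cannot show that they caused the decline.

The essential revision is a second sequenced group given vector with no insert, identical in production, dose, route and timing. Start all libraries from the same amount of RNA and downsample them equally. Similar declines in the two groups will be no sign of a failed vaccine.

The main figure should then change. For each animal, plot the combined frequency of clonotypes exceeding 1%. Expect it to be around fourfold higher with vaccine, and weigh the gap against the scatter among animals. Beside it, show β-chain segments one at a time, especially J segments, marking biases that recur only with vaccine. I recommend proceeding with the added group and reserving "antigen-driven" for differences from it.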